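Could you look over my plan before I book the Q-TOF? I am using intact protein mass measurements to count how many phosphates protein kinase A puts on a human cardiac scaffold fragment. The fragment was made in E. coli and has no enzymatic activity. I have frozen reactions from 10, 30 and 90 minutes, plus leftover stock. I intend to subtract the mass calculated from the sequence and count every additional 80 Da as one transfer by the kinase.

Add the leftover stock to your booking, because the calculated mass may not describe your starting material. E. coli kinases can modify a noncatalytic human protein on serine, threonine and tyrosine, and each of those phosphates also adds 80 Da.

1. Measure that stock and a mock reaction without kinase, both from the batch used for your time course.
2. For each spectrum, estimate **mean phosphates = Σ(n × Iₙ) / ΣIₙ**, where Iₙ is the intensity of the form carrying n phosphates. Subtract the mock value from each reaction value.
3. Require a reproducible gain that disappears without ATP or with inactive kinase.
4. Digest treated and untreated samples together and search all three residues. Credit only sites that appear or grow, and confirm that mutating them reduces the gain.

Do not substitute a phosphatase-treated sample as an assumed zero, since removal can be incomplete. How often proteins carry this background, and on what fraction of molecules, is not established. If your stock shows no phosphate, standard controls will do.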